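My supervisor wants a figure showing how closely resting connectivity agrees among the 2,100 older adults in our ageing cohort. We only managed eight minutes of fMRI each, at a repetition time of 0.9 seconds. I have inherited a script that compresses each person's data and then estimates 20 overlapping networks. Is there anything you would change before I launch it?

Yes, change the network count. Twenty modes will lump together signals that behave differently over time, which is thought to produce spurious edges. Stochastic PROFUMO (sPROFUMO) can add overlapping modes for those signals without losing the large networks. Your matrices should become sparser and agree far better, even with eight minutes.

1. Run it with 25, 100 and 150 modes. Disable the compression if it is subject-level SVD, and smooth to around 5 mm FWHM, keeping smoothness even throughout the brain.
2. Check how many real, non-empty modes remain for the cohort and each participant. Classic PROFUMO can drop to roughly 40, and replacing it does not ensure success.
3. Using broad and added modes together, compute partial correlations with a starting Tikhonov value of 0.01. Apply z = atanh(r) and plot the between-person correlations of upper triangles.
4. Feature the fit that best predicts a measure outside your project in cross-validation.

The prior's share of the improvement is unknown, so also plot agreement from time courses regressed without it, and confirm that split halves can identify participants.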